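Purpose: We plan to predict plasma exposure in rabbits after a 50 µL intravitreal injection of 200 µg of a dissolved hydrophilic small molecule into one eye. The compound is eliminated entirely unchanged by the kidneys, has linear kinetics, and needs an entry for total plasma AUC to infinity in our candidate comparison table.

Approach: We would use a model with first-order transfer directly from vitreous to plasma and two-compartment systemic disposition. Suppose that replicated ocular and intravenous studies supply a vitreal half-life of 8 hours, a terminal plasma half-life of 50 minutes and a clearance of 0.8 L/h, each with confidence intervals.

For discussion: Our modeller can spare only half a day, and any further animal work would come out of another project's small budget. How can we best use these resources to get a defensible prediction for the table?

With linear kinetics, total plasma AUC equals the amount reaching the circulation divided by systemic clearance. The transfer rate from the vitreous and the distribution between compartments shape the curve, but they drop out when we integrate to infinity. Our proposed model would therefore return the same number as a single division.

What could matter is whether the whole dose reaches plasma. Metabolism in the eye would reduce that fraction, but our compound is eliminated entirely unchanged by the kidneys, which rules out such a loss. Some drug may leave through the aqueous humour instead of crossing the retina, but that route also drains into the circulation and changes only the timing. The dose is dissolved and hydrophilic, so we have little reason to expect a lasting depot. Reflux at the injection site could lower exposure in an individual rabbit, although our entry describes the dose as delivered.

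The vitreal half-life of 8 hours is much longer than the plasma half-life of 50 minutes, so we expect plasma concentrations after ocular dosing to fall at the slower rate. That would matter for choosing sampling times or predicting the peak. It does not change clearance, and linearity means the intravenous value should still apply at these lower concentrations.

Dividing 200 µg by 0.8 L/h gives 250 µg·h/L, or 250 ng·h/mL. We can get its confidence interval by dividing the dose by the upper and lower clearance limits, with the upper clearance giving the lower AUC. The uncertainty in the two half-lives contributes nothing further.

We can be very confident in this calculation given the stated properties. We should enter 250 ng·h/mL with that interval, described as dose over clearance with complete systemic absorption. It will take a few minutes, so we can release the modeller's half day and leave the other project's animal budget alone.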